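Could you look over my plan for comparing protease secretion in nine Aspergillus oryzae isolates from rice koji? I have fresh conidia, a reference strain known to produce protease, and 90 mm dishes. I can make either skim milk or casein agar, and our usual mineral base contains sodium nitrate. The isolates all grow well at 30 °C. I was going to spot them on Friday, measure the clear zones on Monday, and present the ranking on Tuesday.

Allow ten days, with the last seven in the refrigerator. A. oryzae can spread across its clear zone as the zone forms, so Monday's margins may be narrow or absent even for good producers. Measuring on Saturday is unlikely to rescue this, as little protease will have built up. At 4 °C, the colonies essentially stop while their secreted enzymes slowly clear the surrounding agar.

1. Pour skim milk plates to one depth from one batch. Leave out the nitrate, which can suppress a weak producer's halo. Pure casein may also miss weak producers.
2. Pilot the schedule below, photographing during refrigeration. Colonies must stay put, the reference must clear beyond its edge, and an uninoculated plate must stay cloudy. If little free agar remains, shorten growth for all isolates. An isolate that keeps spreading in the cold cannot be scored this way.
3. Spot about 1,000 conidia centrally on each plate, with replicates of every isolate and the reference.
4. Incubate for 3 days at 30 °C, then draw around each colony on the dish and photograph it.
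5. Transfer everything to 4 °C for 7 days in a container that prevents drying. Give all plates the same time, because the zones keep developing.
6. On day 10, flood any casein plates with 0.4 M trichloroacetic acid just before reading. It is corrosive, so wear gloves and goggles.
7. Measure colony diameter C and outer clearing diameter H. Present both alongside the halo width, (H − C)/2.

If the pilot already shows generous halos throughout on day 3, you can skip refrigeration. The schedule rests on limited evidence and may not separate similar isolates. Call the ranking provisional, and test important differences, including apparent negatives, in culture supernatants at the pH and temperature you care about.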